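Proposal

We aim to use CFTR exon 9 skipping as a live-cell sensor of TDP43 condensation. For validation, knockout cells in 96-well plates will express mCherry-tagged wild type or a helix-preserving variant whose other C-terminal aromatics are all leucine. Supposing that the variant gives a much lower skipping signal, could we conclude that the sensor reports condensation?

Review

Your validation assumes that many substitutions produce a single defect. Shared residues can tie functions together, so the readout may be responding to another loss. Shortening a 14-3-3 binding motif, for instance, also impairs its phosphorylation, making affinity look worse than it is. Here, a low signal would appear to validate a sensor that largely reports something else.

Despite the retained helix, your variant lacks two flanking tryptophans that promote skipping and are not required for droplets. Test the aromatic types individually at equal expression, using phenylalanine-to-serine changes alone as the noncondensing standard. That mutant splices almost normally, while the tryptophan mutant condenses but splices poorly. Run both first, and expect to need a direct imaging readout of condensation instead.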